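Aplnr-CreER sorts are gCap-enriched

In mouse lung, Aplnr-CreER labels mostly general capillary (gCap) cells, but also subsets of arterial and venous endothelium. Expect about 96% of labeled cells in sections to lie in the capillary bed and 4% in veins and arteries, including large ones. The driver is probably also active in pre-capillary arterioles and post-capillary venules.

It is therefore unsafe to assign every bulk signal or knockout phenotype to gCap cells. The minority can matter: deleting Lats1/2 with this driver produces mostly venous lesions.

Capillary markers do not prove purity. Labeled arterial and venous cells share many transcripts with gCap cells, including Gpihbp1 and Npr3 in the venous subset. Conversely, gCap cells in uninjured aged mice upregulate Slc6a2 and Vwf, so these alone do not prove contamination in aged lungs.

To see where a signal or lesion arises, locate it in age- and treatment-matched reporter sections. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining.

When arterial or venous carryover could affect your conclusion, the first thing to try for a bulk sort is extra gating, with CD157⁻ and Kit-high as candidates. Validate their purity and yield, since a Kit-high gate may discard activated gCap cells.

For a workable but costlier alternative, sequence single cells and select gCap cells computationally. Deplete CD45⁺ cells from dissociated lung, sequence, cluster and map the reporter transcript, identifying veins by Bst1, Slc6a2 and Amigo2 together. This separates labeled gCap cells from labeled arterial and venous cells, including after injury.

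This pattern applies to one Aplnr-CreER line, with mTmG in young sham and bleomycin-treated lungs, and extends to a tdTomato reporter. Aerocytes, mesenchymal cells and Ackr1/Selp-high venous cells are essentially unlabeled. Labeling in aged mice and at other tamoxifen doses is untested, so allow for arterial and venous labeling there without assuming the same proportion. Tissue counts may miss the smallest vessels, and the purity of an actual sort is unmeasured.

By default, use the driver for strong gCap enrichment, and report a CD31⁺ GFP⁺ sort as gCap-enriched Aplnr-lineage endothelium. Add validated gates when arterial or venous carryover could affect your conclusion.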